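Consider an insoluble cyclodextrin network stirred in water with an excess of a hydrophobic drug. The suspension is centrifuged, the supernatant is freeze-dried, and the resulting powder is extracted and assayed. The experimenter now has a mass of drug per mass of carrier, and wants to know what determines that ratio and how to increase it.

Only dissolved molecules enter, so below carrier saturation, uptake is roughly affinity × dissolved concentration. Water favours affinity but caps concentration, however much drug is added. Ethanol reduces affinity but may raise concentration a thousandfold, so uptake can increase. Loaded particles also sediment, so the solid must be kept.

Therefore, stir an ethanol-tolerant network (5 mg/mL) in drug fully dissolved in absolute ethanol (10 mg/mL) for 48 hours, filter and dry. Loading can improve about tenfold. This mechanism remains untested, so compare water and 50% ethanol for each drug.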